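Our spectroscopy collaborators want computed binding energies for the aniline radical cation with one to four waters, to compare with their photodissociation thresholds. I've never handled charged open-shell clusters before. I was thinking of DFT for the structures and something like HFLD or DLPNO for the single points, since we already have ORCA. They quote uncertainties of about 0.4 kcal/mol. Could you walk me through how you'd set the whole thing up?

I'd use DFT structures with DLPNO-CCSD(T1) single points. These clusters are small enough for that, with HFLD as a cheaper option. First ask what the thresholds measure. It is usually loss of one water, so you need stepwise dissociation energies including zero-point energy.

Generate isomers with CREST, adding hand-built ones with water on each NH, in chains and in rings. Optimize at ωB97X-D3/def2-TZVPD with charge 1, multiplicity 2, TightOpt and DefGrid3. Confirm that all frequencies are real, and keep isomers within 2 kcal/mol.

For single points, use TightPNO and extrapolate aug-cc-pVTZ/QZ energies, with counterpoise correction and fragment relaxation included. Check that the spin stays on aniline. UHF will probably be spin contaminated, but ORCA's DLPNO uses quasi-restricted orbitals (QROs), which largely handles this. Test the one-water complex against canonical CCSD(T) with an ROHF reference in a smaller basis. If they differ by over 0.2 kcal/mol, tighten TCutPNO to 1e-8.

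If you use HFLD, add its dispersion to the counterpoise-corrected UHF interaction energy. Only the dispersion step needs QROs, and for aromatic radical cations with water, QRO or ROHF energies can use up your error budget, possibly because they omit spin polarization. If spin-squared exceeds roughly 0.95, compute those totals too. Either way, check one cluster against DLPNO-CCSD(T1).

Zero-point energy typically removes 1 to 2.5 kcal/mol per water, so use scaled frequencies and rank isomers after adding it. Expect about 0.5 kcal/mol overall uncertainty, somewhat more for the floppier clusters.

Take the one-water case through everything first. If you disagree with experiment, ask about ion temperature and detection time, because warm ions lower apparent thresholds and slow dissociation raises them.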